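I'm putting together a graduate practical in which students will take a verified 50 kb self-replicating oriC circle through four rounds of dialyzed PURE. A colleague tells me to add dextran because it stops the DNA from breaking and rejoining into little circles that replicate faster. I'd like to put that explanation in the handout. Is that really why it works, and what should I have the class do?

That explanation is only a possibility. Nobody has shown that the byproducts are faster-replicating circles made by breakage and rejoining, or that dextran reduces breakage. The effect itself is something you can teach as fact: smaller products appear after around two bulk rounds, and dextran suppresses them.

Have each group divide one stock into duplicate series, with and without 8% (w/v) dextran 200,000 on both sides of the membrane in every round. They should quantify the full-length supercoiled band at each transfer and compare all four rounds on one 0.5% agarose gel. Present your colleague's idea as a hypothesis for them to discuss.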